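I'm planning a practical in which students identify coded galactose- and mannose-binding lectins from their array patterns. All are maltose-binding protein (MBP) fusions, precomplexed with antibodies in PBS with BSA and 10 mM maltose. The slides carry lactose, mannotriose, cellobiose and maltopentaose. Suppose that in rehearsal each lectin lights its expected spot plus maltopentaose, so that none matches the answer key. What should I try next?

Best answer: When different proteins give one shared signal, look at the part they have in common, even if you think you have blocked it. A competitor that fills a site in free solution may still yield to a better ligand presented on a solid support. Close packing, together with cross-linking of the protein, probably increases the support's advantage.

The common part here is MBP, and maltopentaose is one of its preferred ligands. Although 10 mM maltose is around 10,000 times its Kd, it can leave the tag attached to arrayed chains from maltotriose upward. Rewriting the key would teach your class a specificity that probably belongs to the tag, and fresh protein preps would carry the same tag.

Repeat the rehearsal with maltotriose replacing maltose, since it has about six times the affinity. Give the fusions 15 minutes in 10 mM before applying them in the same buffer. Include 1 mM in all three washes, the first two with 0.01% Tween-20. That wash concentration hasn't been optimised, so raise it or use less protein if some signal lingers. Also give two subarrays to MBP alone, at equal molarity and with identical detection, one with maltotriose and one with no sugar. Maltopentaose should glow only in the second, while the blocked fusions should keep their lactose or mannotriose spots.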